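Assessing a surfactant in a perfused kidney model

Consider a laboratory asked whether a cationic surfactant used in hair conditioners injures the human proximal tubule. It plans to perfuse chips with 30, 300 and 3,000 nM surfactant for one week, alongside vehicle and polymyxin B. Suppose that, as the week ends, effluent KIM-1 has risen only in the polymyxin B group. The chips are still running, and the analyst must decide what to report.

A hasty report of "no injury" would mistake the absence of a marker for the survival of cells. KIM-1 must be expressed and then shed, and its release can stay flat at ten times a concentration that causes cell death. Polymyxin B may raise it normally in the same run, which shows only that the chips report that kind of injury. The evidence for this mismatch is slim, and its cause and frequency are unsettled. Each new compound therefore needs a direct check.

The decisive step is to measure death in the chips at every dose and in both controls. Perfuse a mixture of 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 for 20 minutes at 5 μL/min. After 10 further minutes at 37 °C, count at least three random regions per tubule.

Percent viability = 100 × (nuclei − dead cells) / nuclei

Chips are the replicates, and their variability sets group size. A two-day monolayer assay differs in both duration and format, and may make an injurious concentration appear nearly harmless.

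Next, establish exposure by LC–MS/MS of parent and metabolites in inlet medium, effluent and lysates. Lipophilic cations bind plastic and concentrate in cells, so parent may vanish from the effluent entirely. Metabolites demonstrate uptake, while a cell-free chip helps estimate what the device retains.

Then seek sublethal effects by sequencing RNA from parallel chips. Test altered pathways with suitable assays, such as matrix adhesion, cell cycle or sterol measurements. Monolayer confirmation is indirect, and a proposed cause of death is doubtful unless its strength tracks toxicity across related surfactants.

Finally, read the results together. Increased death with flat KIM-1 is missed injury, while flat KIM-1 alone leaves the question open. "No detectable injury" requires negative direct measures and confirmed exposure, preferably in several donors. Injury in chips does not itself establish harm in people.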